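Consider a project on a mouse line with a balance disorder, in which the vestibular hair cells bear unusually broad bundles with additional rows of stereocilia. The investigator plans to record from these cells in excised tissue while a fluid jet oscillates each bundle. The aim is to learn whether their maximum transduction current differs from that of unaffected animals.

The customary approach is to strengthen the sinusoid, but malformed bundles can split under it. Gentle stimulation can also mislead: immature Gipc3-knockout inner hair cells give more current after an excitatory step than with a sinusoid alone. It is fair to suspect the same here. As a first try, deliver two identical, moderate bursts separated by a step toward the tallest row, in affected and unaffected cells. Report both currents and their second-to-first ratio. Adopt this routine if the gain disappears when the step is omitted and small test responses remain unchanged afterward.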